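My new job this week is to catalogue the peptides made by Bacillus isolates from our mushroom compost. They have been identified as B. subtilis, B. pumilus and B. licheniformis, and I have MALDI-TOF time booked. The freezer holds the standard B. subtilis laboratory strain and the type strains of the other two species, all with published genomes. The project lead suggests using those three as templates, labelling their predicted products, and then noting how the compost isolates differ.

The templates worry me most. Both type strains can lack their signature lipopeptides, pumilacidin and lichenysin, despite carrying the clusters, for reasons that are unsettled. The laboratory B. subtilis makes no lipopeptides because its activating enzyme, Sfp, is defective. I could end up labelling noise in the references and calling ordinary compost producers unusual.

1. I will obtain a confirmed producer of each lipopeptide and run it with the references and isolates. Each strain gets labels from its own spectra, and genome predictions remain candidates.

2. I will use LB, tryptic soy and glucose–glutamate media, sampling from about 8 to 72 hours. For lichenicidin I need tryptic soy agar at roughly 12–30 hours.

3. Cells get a surface extraction in 50% acetonitrile with 0.1% trifluoroacetic acid, and supernatants get their own spots. I will acquire m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid.

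4. I must judge pumilacidin from the surface extract, where its 14 Da ladder falls around 1050–1150, because little reaches the liquid. That extract is also where I expect any plantazolicin, near 1336.5, or lichenicidins, near 3021 and 3250. Supernatants are often better for fengycins, around 1450–1550, and commonly contain bacillibactin at 883.4, 905.4 and 921.4, which cannot distinguish my species.

5. I will test assignments against medium blanks, adducts at +22 and +38 Da, and fragment spectra. Unmatched peaks stay unnamed.

6. Wherever a signature product is missing, I will check the producer and confirm the strain's identity by protein fingerprinting. If both pass and every medium, time and fraction is negative, my entry will read “not detected under the conditions tested”.

That wording leaves room for trace production. The evidence covers few strains per species, and some type strains produce well, so I will let the measurements decide whether our freezer strains are useful templates.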